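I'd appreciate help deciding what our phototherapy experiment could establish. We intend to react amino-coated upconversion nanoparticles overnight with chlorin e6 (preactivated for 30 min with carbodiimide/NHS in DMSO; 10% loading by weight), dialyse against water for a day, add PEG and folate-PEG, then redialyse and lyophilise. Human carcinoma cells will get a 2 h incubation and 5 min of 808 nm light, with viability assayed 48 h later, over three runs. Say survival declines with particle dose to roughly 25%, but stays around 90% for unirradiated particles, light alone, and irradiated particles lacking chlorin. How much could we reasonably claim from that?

The natural reading is that the particles kill cells photodynamically. Laser heating could mimic that, but light alone and irradiated chlorin-free particles both leave about 90% survival, and chlorin e6 absorbs too little at 808 nm to add appreciable heat. Dialysis against water may leave some chlorin adsorbed instead of covalently bound, but it would still need the particles' upconverted emission to excite it, so the interpretation stands.

You could claim dose-dependent, 808 nm-triggered phototoxicity that requires chlorin and lowers viability to about 25% in this cell line, with little dark toxicity. Folate selectivity would be a separate experiment, but this would be good in vitro evidence of upconversion-driven photodynamic activity.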